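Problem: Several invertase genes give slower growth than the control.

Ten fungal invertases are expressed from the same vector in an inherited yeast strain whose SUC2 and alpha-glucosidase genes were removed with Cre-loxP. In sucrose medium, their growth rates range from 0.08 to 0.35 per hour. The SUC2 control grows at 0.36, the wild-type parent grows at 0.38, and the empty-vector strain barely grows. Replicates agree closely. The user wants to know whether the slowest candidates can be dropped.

Yes, rank the candidates by growth in the existing strain and set the slowest aside.

A deletion host misleads when a background defect restricts growth so much that weak and strong enzymes reach the same rate. The signs are a native rescue far below wild type and dissimilar candidates gathered around it. Here the native rescue reaches 0.36/0.38, or about 95%, of the parent's rate in the same medium. The host can evidently grow at nearly full speed, and it separates the candidates well. Its construction history gives no reason to rebuild it.

For each replicate, fit the exponential portion of ln(OD) against time. Average the slopes for each gene, divide by the SUC2 mean, and report the ratios with their uncertainty. Treat candidates within replicate error as tied. Low ratios indicate constructs that supply too little invertase activity under these conditions, whether through catalysis, expression or secretion.

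Take the leaders forward and measure their products and by-products before making a final choice. If the intended strain will carry a different copy number, confirm their order at that dosage.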